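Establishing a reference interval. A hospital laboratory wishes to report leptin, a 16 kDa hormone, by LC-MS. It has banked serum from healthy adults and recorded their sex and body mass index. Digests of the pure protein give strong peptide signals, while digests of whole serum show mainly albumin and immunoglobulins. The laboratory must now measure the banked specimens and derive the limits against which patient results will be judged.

In serum diluted with pure water, the abundant proteins precipitate at a lower acetonitrile concentration than many small proteins do. Most of the bulk comes down between 50% and 60%, leaving a narrow window, around 60–65%, in which targets of about 30 kDa or less can remain dissolved. Trustworthy reference limits depend on working inside it.

The diluent decides whether that window exists. Phosphate buffer or PBS causes small proteins to precipitate earlier, together with albumin, and other buffers should be regarded as suspect. Retreating to 50% solvent merely leaves more albumin behind. Urea is also best omitted, because acetonitrile supplies partial denaturation and urea may hold albumin in solution.

1. Combine 50 µL of serum with 50 µL of pure water.
2. Mix in 150 µL of acetonitrile to reach 60%. For another fraction f, multiply the aqueous volume by f/(1 − f).
3. Sonicate in a 20 °C bath for 10 minutes.
4. Centrifuge for 10 minutes at 12,000 × g.
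5. Dry the supernatant under vacuum, ready for digestion.

Roughly nine-tenths or more of most abundant proteins should be removed. If the lower limit approaches 1 ng/mL, double all volumes and allow for an additional size-exclusion step.

Serum contributes salt of its own, and the evidence for the salt effect is qualitative, so the window must be confirmed locally. Prepare a pool at 45–70% in five-point increments. Examine supernatants and pellets on a stained gel for albumin and by immunoblot for leptin. Adopt the lowest percentage that separates them, adding more water if none does.

Finally, determine recovery by comparing intact leptin added to serum with the same amount added to finished supernatant. Labelled peptides introduced later cannot account for protein discarded in the pellet. Establish precision as well, because losses shift a reference interval and scatter widens it.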